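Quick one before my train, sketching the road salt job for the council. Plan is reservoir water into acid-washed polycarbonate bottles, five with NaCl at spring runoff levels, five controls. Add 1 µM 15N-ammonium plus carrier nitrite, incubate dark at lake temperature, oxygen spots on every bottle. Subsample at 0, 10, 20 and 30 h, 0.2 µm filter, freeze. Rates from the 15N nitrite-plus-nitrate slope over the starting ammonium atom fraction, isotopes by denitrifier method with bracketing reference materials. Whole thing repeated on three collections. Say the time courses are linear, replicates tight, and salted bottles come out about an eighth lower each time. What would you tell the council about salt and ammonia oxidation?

What these bottles measure is the transfer of 15N into nitrite and nitrate, which tracks total ammonia oxidation only if the labelled share of ammonium is known throughout. Several possible distortions look small. The denitrifier method tolerates seawater, so runoff salinity is unlikely to bias it. Oxygen spots would reveal depletion, while carrier nitrite and measurement of both products keep changes in nitrite oxidation from hiding label.

The ammonium pool is less well protected. Salt can make freshwater plankton leak or excrete nitrogen, and sodium can displace ammonium from particles. Either would add unlabelled ammonium preferentially to the salted bottles. If the oxidizers are near saturation, they would then process the same total amount but less 15N, and dividing by the starting atom fraction would report inhibition. With a pool of roughly 1 to 2 µM, an average excess of roughly 0.15 to 0.3 µM could explain the whole difference. Desorption alone probably falls short in clear water, but biological release over 30 hours could plausibly reach that amount. The artefact would be weaker if extra ammonium also sped up oxidation.

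Linear time courses do not exclude this. An early release leaves a nearly straight line, and gradual dilution produces a bend that four points could easily miss. Tight replicates and agreement across collections would be expected under either explanation, and isotope reference materials cannot detect changes inside the bottles.

Before reporting inhibition, measure ammonium concentration and 15N atom fraction in the frozen filtrates from both treatments at every time point, and recalculate using the changing fraction. Until then, tell the council that salt lowered tracer conversion by about an eighth in short incubations, but that slower ammonia oxidation is unconfirmed. Confidence in the measured difference is high, while its cause remains uncertain. If it survives correction, modest short-term inhibition is a reasonable conclusion.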